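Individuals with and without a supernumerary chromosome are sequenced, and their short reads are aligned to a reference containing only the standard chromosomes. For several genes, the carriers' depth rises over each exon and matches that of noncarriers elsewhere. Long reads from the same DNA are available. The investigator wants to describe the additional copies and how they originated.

Work forward from each possible origin to the reads it produces.

A retrocopy comes from spliced RNA, so it contributes exon reads alone. A DNA duplicate contributes intron reads too, but its introns may accumulate changes while selection preserves its exons. Eventually the short intronic reads stop aligning. Either origin then leaves excess depth only on exons, and calling all such genes retrocopies overcounts them.

Exons still give copy number. Divide each sample's depth by its genome-wide mean and take the exonic carrier-to-noncarrier ratio R. For a single-copy diploid gene, R = (2 + n)/2, giving about 2R − 2 extra copies.

Structure depends on what follows each exon, which long reads record. Under genomic alignment, complete duplicates raise carrier coverage throughout, with far more variants in introns. Retrocopy reads lack whole introns and may be clipped or discarded, so flat coverage excludes nothing. Give candidates, including those rejected reads, a separate splice-aware alignment with GMAP and look for directly joined exons. Check other carriers, and report both possibilities wherever structural evidence is missing.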